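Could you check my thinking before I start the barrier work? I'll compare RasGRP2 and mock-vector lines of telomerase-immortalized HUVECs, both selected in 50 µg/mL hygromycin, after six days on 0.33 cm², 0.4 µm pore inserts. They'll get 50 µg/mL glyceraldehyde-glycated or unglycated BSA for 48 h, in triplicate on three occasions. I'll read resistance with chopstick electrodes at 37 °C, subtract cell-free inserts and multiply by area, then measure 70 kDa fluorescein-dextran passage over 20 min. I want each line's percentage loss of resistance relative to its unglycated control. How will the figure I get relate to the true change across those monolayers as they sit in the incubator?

The first thing I notice is that these are immortalized, transfected, hygromycin-selected cells, which might form a different barrier from primary HUVECs. Would that separate your reading from the truth you're after? It would if you were estimating the response of ordinary endothelium, but you're asking about these very monolayers. Whatever selection has done to them is part of the resistance being measured, and each line is compared with its own unglycated control, so I'd let that go.

That leaves how faithfully the reading captures their state. Resistance depends on temperature, but you're measuring at 37 °C. Chopsticks can distort values through uneven current across large membranes, but that effect is modest in 0.33 cm² inserts, and any common scaling factor cancels in the ratio, as does the area. Subtracting cell-free inserts removes the membrane and medium contribution, which would otherwise shrink the percentage considerably. Reading resistance before the dextran assay also means that its medium changes can't disturb the measurement.

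So your figure should be a good estimate of the true percentage loss, with ordinary scatter from electrode placement and no substantial bias expected in either direction. Calculate 100 × (1 − glycated/unglycated) from the blank-subtracted values for each line on each occasion, then report the mean and spread across the three occasions. The dextran will tell you whether leak to large molecules accompanies the change in ion permeability.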